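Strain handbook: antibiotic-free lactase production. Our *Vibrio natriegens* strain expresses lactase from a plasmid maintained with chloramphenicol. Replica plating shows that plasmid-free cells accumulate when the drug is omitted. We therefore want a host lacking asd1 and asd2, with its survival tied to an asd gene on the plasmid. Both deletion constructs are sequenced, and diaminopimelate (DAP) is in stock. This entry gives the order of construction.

1. **Introduce the lactase plasmid, carrying constitutively expressed asd1, while a chromosomal asd still works.** Added DAP does not appear to sustain this species once synthesis stops, so deleting both genes first will probably yield nothing. Poor import is suspected but unmeasured.
2. Check that the plasmid lacks the homology arms and any guide targets, so that editing spares it. Its origin and marker must be compatible with the editing plasmid.
3. Delete chromosomal asd1, then asd2, on ordinary salt-supplemented medium, selecting for both plasmids. The plasmid's asd1 keeps DAP synthesis running.
4. Attempt the final deletion in an empty-vector strain on DAP too. Success only with complementation implicates failed rescue rather than failed editing.
5. Confirm by PCR from outside the arms and by sequencing that neither chromosomal gene remains. Skip DAP-dependence screening, because correct clones grow without DAP.
6. Cure the editing plasmid, withdraw antibiotics and measure retention over a full run's generations, since stability still has to be demonstrated.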